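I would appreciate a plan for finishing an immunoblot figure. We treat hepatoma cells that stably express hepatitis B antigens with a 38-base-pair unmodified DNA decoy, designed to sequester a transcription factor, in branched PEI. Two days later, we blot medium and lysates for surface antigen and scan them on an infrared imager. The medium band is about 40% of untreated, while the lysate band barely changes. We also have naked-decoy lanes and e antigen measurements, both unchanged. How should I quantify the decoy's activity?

Your figure needs a lane containing an irrelevant duplex complexed with PEI. Short DNA, including duplex DNA, can lower extracellular surface antigen by half or slightly more when branched PEI carries it. Intracellular antigen and e antigen can stay unchanged, just as yours do. Naked decoy cannot expose this effect, and normalising to e antigen cannot remove it.

1. Obtain an unmodified 38-base-pair duplex lacking the binding site. Use the decoy's dose and PEI-to-DNA mass ratio.

2. Load equal volumes of medium from equivalent cultures on one blot, staying within the imager's linear range.

3. Compute specific inhibition as 1 − (decoy band/irrelevant-duplex band). If both are 40% of untreated, the answer is zero. The formula assumes multiplying effects, so display both against untreated as well.

4. Deliver both duplexes with a different reagent, checking entry with fluorescent DNA. Favour a reagent whose control band stays near untreated.

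5. Measure the viral transcript, which a working transcriptional decoy should lower relative to the irrelevant duplex.

Evidence for this background effect is narrow and its mechanism unproven, so let your new lane establish its size.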